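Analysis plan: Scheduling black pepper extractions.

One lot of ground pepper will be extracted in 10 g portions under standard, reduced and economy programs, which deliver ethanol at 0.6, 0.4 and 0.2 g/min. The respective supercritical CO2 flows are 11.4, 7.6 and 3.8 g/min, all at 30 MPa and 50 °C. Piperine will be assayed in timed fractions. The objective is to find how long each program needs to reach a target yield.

We will fit cumulative yield as Y = A(1 − exp(−kt)), with one shared plateau A and a rate k for each program. The required time is −ln(1 − target/A)/k, for targets below A.

Sharing A can mislead when solvent strength differs, since a weaker fluid may level off low or keep climbing. The literature shows both, so each fluid would need its own curve and plateau. Here, every program supplies 5% ethanol at identical temperature and pressure, which justifies sharing. We will check the fit by inspecting late-fraction residuals.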